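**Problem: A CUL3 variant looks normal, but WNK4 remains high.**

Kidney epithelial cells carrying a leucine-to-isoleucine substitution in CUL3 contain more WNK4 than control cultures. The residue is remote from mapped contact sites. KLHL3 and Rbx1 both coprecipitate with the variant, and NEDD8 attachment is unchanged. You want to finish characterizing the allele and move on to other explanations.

**Possible cause:** The assembled ligase may recruit WNK4 poorly. Subtle scaffold changes can weaken adaptor–substrate binding without affecting any check performed so far, although precedent is sparse.

**Action:** Express KLHL3 with vector, wild-type CUL3 or equally expressed variant. Block the proteasome briefly, since accumulated WNK4 can disguise weak binding, then quantify WNK4 per precipitated KLHL3. Separately silence CUL3 and KLHL3 in carrier cells and several controls, confirming knockdown.

**Interpretation:** Reduced recovery, together with WNK4 rising only in controls, points to a defective ligase. Restore wild-type CUL3 to test whether the allele is responsible.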